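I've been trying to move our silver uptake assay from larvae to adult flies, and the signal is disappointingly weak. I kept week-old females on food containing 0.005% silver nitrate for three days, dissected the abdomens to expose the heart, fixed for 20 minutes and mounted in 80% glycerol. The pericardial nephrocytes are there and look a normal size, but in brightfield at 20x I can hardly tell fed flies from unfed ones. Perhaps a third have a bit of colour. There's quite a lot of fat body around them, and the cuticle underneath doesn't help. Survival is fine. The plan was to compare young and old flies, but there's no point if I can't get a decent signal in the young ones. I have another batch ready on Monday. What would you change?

I'd raise the silver dose, since adults eat much less than larvae. On Monday, compare 0.005%, 0.01% and 0.02% for three and seven days, alongside unfed controls. Use fresh food kept dark, with no untreated yeast on top. Add blue dye to a parallel vial, because pale guts would suggest they're avoiding it, and watch survival.

Before then, try about 10 seconds of mercury lamp UV through the DAPI filter on your existing slides. This turns yellowish inclusions permanently brown in fixed larval garland cells, but may not in adults, so photograph fed and unfed samples before and after. If it helps, give every sample the same dose.

Fat and cuticle are probably hiding some signal too. Gently aspirate the fat beside the heart, mount heart side towards the coverslip, and image at 40x with the condenser diaphragm fairly open. If cleaning alone reveals granules, the problem was optical.

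If it's still weak, try silver enhancement after fixation, or switch to fluorescent 10 kDa dextran on dissected abdomens. Dextran may suit your comparison better anyway, since old flies eat less, which could masquerade as reduced uptake.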